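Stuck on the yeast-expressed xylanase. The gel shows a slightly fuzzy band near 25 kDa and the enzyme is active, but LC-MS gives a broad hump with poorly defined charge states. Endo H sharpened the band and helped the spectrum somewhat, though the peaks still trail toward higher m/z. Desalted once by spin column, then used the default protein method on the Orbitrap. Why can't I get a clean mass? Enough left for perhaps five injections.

My best bet is salt adducts on top of remaining glycan heterogeneity. Endo H helped, so N-glycans contributed, but it leaves yeast O-mannose untouched.

Before injecting again, zoom in on one charge state. Mass steps of 22, 38 or 98 Da indicate sodium, potassium or phosphate/sulfate, 114 Da indicates TFA, and 162 Da indicates hexoses.

Repeat Endo H on denatured protein to ensure completion, then wash on a C4 trap for five minutes, diverting to waste. Inject once with about 20 to 30 eV in-source energy, low resolution and 5 to 10 microscans. TFA adducts can survive even maximum in-source energy on Exactive-type instruments, so if you see them, replace TFA entirely with formic or difluoroacetic acid, or try minimum-energy all-ion fragmentation.

If a 162 Da ladder remains, deconvolute it as real glycoforms or trim an aliquot with jack bean mannosidase. Allow 203 Da per occupied N-site for the residual GlcNAc. Save one injection's worth for peptide mapping as your fallback.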